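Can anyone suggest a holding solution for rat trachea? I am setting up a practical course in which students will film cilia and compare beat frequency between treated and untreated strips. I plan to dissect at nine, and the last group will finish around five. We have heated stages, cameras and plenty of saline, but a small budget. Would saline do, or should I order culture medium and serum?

With saline, your afternoon students could blame their treatment for cilia that the bath had stopped. Mouse trachea quits beating within six hours in warm saline. Potassium keeps it going, and glucose prevents the slowing that otherwise shows by six hours. With both, frequency holds for twelve hours about as well as in serum-supplemented medium. The glucose evidence is preliminary and covers only frequency in mouse tissue, so try the recipe in rat before the course.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. Your day is well past the two hours for which the salts alone suffice.
2. Dissect in this solution. Even a short spell in cold saline costs mouse tissue about 40% of its beating cells.
3. Keep strips at 37.5 °C without added CO₂, and film at that temperature in about 100 µL. Keep the bath small and still. The tissue may supply its own calcium, magnesium and buffer, so large volumes, perfusion or heavy rinsing might call for adding them.
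4. Give every treated strip an untreated partner from the same rat, filmed at the same time. Mouse cilia accelerate by about a third over six to twelve hours, so watch for similar drift.
5. Count beating cells and track 1 µm beads for ten seconds at 30 frames per second. Damaged strips can retain scattered cells that beat normally but move no fluid. Assess flow early, since it declines by twelve hours even in warm complete medium.
6. Beforehand, split several rat tracheas between the recipe and L-15 with 10% fetal bovine serum. Measure frequency, beating cells, flow and the treatment response before and after eight hours. This will catch a large shortfall, though it won't explain one.

If the recipe does consistently worse, order the medium. If both halves stay healthy and agree, teach with the salts and glucose.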